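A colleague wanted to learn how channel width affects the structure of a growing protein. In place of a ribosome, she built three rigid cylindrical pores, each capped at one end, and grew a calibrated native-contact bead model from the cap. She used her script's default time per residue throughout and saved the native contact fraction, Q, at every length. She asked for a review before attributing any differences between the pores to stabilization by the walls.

Most people would first check that the interval exceeds the local folding time, reasoning that haste can only lose contacts. That overlooks travel along the pore. Beads inserted at the cap faster than the chain diffuses away can accumulate, and the resulting contacts would look like stabilization by the walls.

She should therefore repeat each width with ten times as long between additions, using about 30 to 50 independent runs per condition. Mean Q must agree within uncertainty at each chain length. Wherever quicker growth produces more contacts, she should lengthen the interval and test again, settling on the shortest one that reproduces the slower curve. Each pore needs its own test, since the limit probably varies with geometry and friction. Timing how long a released chain takes to leave gives a rough idea of which intervals are far too short.

The accumulation explanation is indirect and has little evidence behind it. She can probe it by asking whether rapid growth leaves more beads in the pore at the same length, and whether the surplus contacts vanish when growth is halted or the walls are deleted.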